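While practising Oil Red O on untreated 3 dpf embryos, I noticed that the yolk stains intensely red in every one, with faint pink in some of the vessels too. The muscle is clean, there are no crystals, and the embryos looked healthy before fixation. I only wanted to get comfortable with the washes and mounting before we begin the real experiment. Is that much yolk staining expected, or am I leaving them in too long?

Yes, that is exactly what you should see. At 3 dpf the yolk is still packed with neutral lipid, so it stains intensely even with a short incubation. The faint pink in the vessels is normal too, and comes from lipoproteins carrying yolk lipid around the body. Clean muscle and no crystals show that your timing and washes are working, so keep them as they are.

The yolk shrinks substantially by 5 dpf and is mostly gone by 6 to 7 dpf. If your real experiment concerns the liver, do one practice run at that experiment's age, because leftover yolk lies close by and can be mistaken for liver staining. Mount larvae left side up in about 80% glycerol, stepping them through lower concentrations to avoid shrivelling, and look just behind the heart, under the pectoral fin. If they will have been fed, an overnight fast helps clear lipid from the gut.

For the real runs, use freshly filtered working solution, stain all groups together and photograph them within a day or two under the same lighting. Save a few fixed, unstained 3 dpf embryos in PBS at 4 °C, avoiding methanol because it extracts lipid. Their yolks make a handy positive control for each batch.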